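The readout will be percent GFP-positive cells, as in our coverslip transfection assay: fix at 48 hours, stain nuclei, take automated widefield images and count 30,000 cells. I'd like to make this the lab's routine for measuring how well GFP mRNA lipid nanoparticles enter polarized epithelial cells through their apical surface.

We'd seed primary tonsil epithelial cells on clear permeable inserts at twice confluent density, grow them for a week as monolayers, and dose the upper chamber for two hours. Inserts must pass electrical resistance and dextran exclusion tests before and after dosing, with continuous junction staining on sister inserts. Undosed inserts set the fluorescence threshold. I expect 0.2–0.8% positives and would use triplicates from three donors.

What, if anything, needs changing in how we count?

At 0.2–0.8%, 30,000 cells gives me 60–240 positives, or about 6–13% counting error per insert. That is adequate with triplicates and three donors. Undosed inserts cover cell and membrane autofluorescence.

But I'm attributing a few cells per thousand to apical entry, so I need to know whether similarly few could be exposed another way. A 6.5 mm insert with cells 15 µm across holds roughly 170,000 cells, about 1,400 of them at the rim, where junctions may be incomplete. That is 0.8%, as large as my whole signal. Tonsil epithelium also naturally stratifies, and seeding at twice confluence could leave unpolarized cells sitting above the junctions. If just 1% of cells are exposed in these ways and 30% of those transfect, I get 0.3% with no apical entry at all.

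Would the barrier tests catch that? Resistance and dextran average over the insert, so they can miss rare defects, and cells lying on a sealed sheet cause no leak. Sister inserts show general junction quality but say nothing about the particular cells that turn green. Widefield images of nuclei and GFP won't reliably distinguish them either, and counting more cells would preserve the bias.

So I need to see where each positive sits, which is manageable with a few hundred at most. I'll keep the automated scan, excluding a fixed rim band from both numerator and denominator. I'll also stain junctions on the dosed inserts themselves and revisit the positives with confocal stacks, scoring cells within the monolayer with complete junction rings separately from those on top, in piles or beside gaps. Position at 48 hours can't prove polarity at dosing, but this addresses the likeliest false signal. The routine readout will be percent GFP-positive among cells in intact, single-layered epithelium.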